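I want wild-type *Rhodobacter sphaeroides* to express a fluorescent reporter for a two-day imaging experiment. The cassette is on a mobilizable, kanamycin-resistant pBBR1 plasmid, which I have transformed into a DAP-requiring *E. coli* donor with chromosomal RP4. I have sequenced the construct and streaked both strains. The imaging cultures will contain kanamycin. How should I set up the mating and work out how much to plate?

Start from what must happen for a colony to appear. A recipient has to receive the marker and then pass it to its descendants.

With mini-Tn7 on suicide plasmids, inheritance requires chromosomal insertion during a brief period of transposase expression. In wild-type *R. sphaeroides*, that route can give no colonies even with RP4 donors, which is the reason for adding a helper strain or expressing tnsABCD in the recipient beforehand.

Your cassette is on pBBR1, which replicates in *Rhodobacter*. One transfer can establish a resistant lineage, and no transposition is involved. An ordinary two-strain mating is therefore appropriate.

1. Grow the donor with DAP and kanamycin, and grow the recipient without antibiotic.
2. Wash both cultures to remove the antibiotic, adjust them to similar densities, and mix equal volumes.
3. Pellet gently, spot on antibiotic-free agar containing DAP, and incubate overnight at 30°C. Spot each parent alone as a control.
4. Resuspend each spot in 1 mL and wash away residual DAP.
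5. Plate tenfold dilutions on Sistrom's medium with kanamycin and without DAP. The donor cannot grow without DAP, and unmodified recipients are stopped by the antibiotic. Neither parent control should grow.
6. Plate further dilutions without antibiotic or DAP to count viable recipients.
7. Restreak a few resistant colonies, confirm the plasmid by PCR, and check fluorescence against the parent.

For each medium, CFU per mL equals colonies multiplied by the dilution factor and divided by the volume plated in mL. Dividing resistant CFU by total recipient CFU gives the transfer frequency. Expected colonies then equal that frequency times the recipients plated, so you can choose a dilution giving about a hundred colonies next time.

Keep kanamycin in the imaging cultures as planned, since the reporter remains on a plasmid that can be lost.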